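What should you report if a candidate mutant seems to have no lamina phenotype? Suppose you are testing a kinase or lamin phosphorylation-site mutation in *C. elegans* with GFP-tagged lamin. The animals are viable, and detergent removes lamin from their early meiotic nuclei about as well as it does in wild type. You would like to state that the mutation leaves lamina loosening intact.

Measure the rim-to-interior lamin ratio in unextracted gonads before making that statement. The ratio normally decreases at meiotic entry, and some partial mutants lack the normal decrease even though their lamin extracts. Lamin with alanine at just Ser32 and Ser403 behaves this way. That mutant is also viable, despite unusually peripheral heterochromatin, so survival offers no reassurance.

1. Prepare about five mutant gonads and about five from wild type bearing the same tag, leaving out the detergent.
2. Record single confocal planes through mitotic nuclei and transition-zone (early meiotic) nuclei in every gonad. Use the same settings throughout and avoid saturating the rim.
3. Relabel the images so that the scorer cannot tell the genotype.
4. Subtract background from the rim and interior intensities of each nucleus, and divide rim by interior.
5. Divide each gonad's average transition-zone ratio by its average mitotic ratio. A result under one means that the ratio decreased. It need not mean that lamin moved inward, because a dimmer rim alone has that effect.
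6. Make sure that wild type shows the decrease. If it does not, review staging and imaging before interpreting the mutant.
7. Compare mutant with wild type directly, with each gonad contributing one value. Add gonads if wide confidence intervals leave the answer unclear.

Retain the extraction data to help grade the defect, because strong defects, such as loss of CHK-2 or of all eight sites flanking the rod domain, block extraction too. To repeat that assay, expose dissected gonads to 0.5% Triton X-100 in PBS for 5 min, fix with 2% formaldehyde for 10 min, and image within 24 h. Give early meiotic rim signal as a percentage of the mitotic value, omitting later nuclei because resistance returns by mid-pachytene.

When the mutant matches wild type on both counts, write "no detectable effect in these two assays." When its decrease is smaller, write "partial defect despite normal extraction."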